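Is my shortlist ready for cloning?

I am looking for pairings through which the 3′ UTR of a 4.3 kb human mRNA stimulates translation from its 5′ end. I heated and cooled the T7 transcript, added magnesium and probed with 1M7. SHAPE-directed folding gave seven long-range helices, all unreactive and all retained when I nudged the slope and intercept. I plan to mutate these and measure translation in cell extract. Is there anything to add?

Best answer: You probed RNA refolded without proteins, but you will measure its function in extract. A contact that needs a bound factor could have been open or paired elsewhere during probing, so the restraints may have excluded it. Stability under small parameter changes does not show that your list is complete, and reprobing that preparation cannot show it either.

Add a fold with the reactivity file left out. Use the entire mRNA, unlimited pairing distance and suboptimal sampling for both runs. Then divide your cloning budget roughly evenly among helices common to both, those requiring SHAPE and those appearing only without it. Pick by probability inside each group. A candidate in the third group keeps its place even if one strand lies in a brightly reactive hairpin loop.

Disrupt each side, then restore complementarity. After normalizing to wild type, the restored construct should clearly beat both single mutants and their product. Repeat marginal cases with competitor mRNA.

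How often the extra candidates prove real is unknown, so treat them as hypotheses until rescued.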